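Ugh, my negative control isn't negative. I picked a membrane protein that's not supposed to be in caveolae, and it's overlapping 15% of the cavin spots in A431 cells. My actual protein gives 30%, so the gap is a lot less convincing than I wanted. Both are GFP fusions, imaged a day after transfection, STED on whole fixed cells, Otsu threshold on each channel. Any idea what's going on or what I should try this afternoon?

That 15% is most likely chance overlap. An overexpressed membrane protein covers a lot of area, Otsu turns diffuse signal into patches, and ordinary 2D STED merges membranes along z.

This afternoon, shift the GFP channel by 0.5 to 1 µm within each cell's mask and recalculate for both proteins. If the control stays near 15% while yours falls well below 30%, your protein's overlap is more than chance. Then drop Otsu and compare GFP intensity at cavin spots with a surrounding ring, using dim, expression-matched cells and flat regions away from ruffles.

If the control beats its shifted baseline, check whether overlap rises with brightness, which suggests overexpression, and image a cavin-only sample for bleed-through. If it's still ambiguous, unroof the cells and use less DNA. Add clathrin as a third color then, and check whether each protein's overlap persists away from it, since protein on adjoining coated pits can look caveolar and beat the shifted baseline.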